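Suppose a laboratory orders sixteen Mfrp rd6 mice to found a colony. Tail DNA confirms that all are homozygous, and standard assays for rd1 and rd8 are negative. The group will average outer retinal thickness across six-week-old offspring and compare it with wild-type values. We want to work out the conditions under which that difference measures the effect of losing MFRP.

The essential step is to sequence Pde6b exon 13 in every founder and exclude rd10, c.1678C>T. The reason follows from inheritance.

An rd1 assay examines exon 7, so rd10 carriers, which can occur in commercial rd6 stock, pass it. Let c be the carrier fraction among founders, assuming none is homozygous. Random pairing joins two carriers with probability c², and a quarter of their pups are homozygous. The expected affected fraction is therefore f = c²/4.

If ordinary rd6 thickness is A and double-mutant thickness is B, the expected mean is A − f(A − B). Double mutants lose the outer nuclear layer by six weeks, so B is far below A, and the mean exaggerates the effect of MFRP loss. Adding pups does not remove this bias.

We have no general estimate of c, but we can make it zero by breeding only founders whose coding-strand Sanger trace shows C alone.

The same argument applies to untested recessive alleles. Therefore, scan the first litters by optical coherence tomography at four and six weeks, investigate any subset with detachment or severe thinning, and keep watching later generations.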